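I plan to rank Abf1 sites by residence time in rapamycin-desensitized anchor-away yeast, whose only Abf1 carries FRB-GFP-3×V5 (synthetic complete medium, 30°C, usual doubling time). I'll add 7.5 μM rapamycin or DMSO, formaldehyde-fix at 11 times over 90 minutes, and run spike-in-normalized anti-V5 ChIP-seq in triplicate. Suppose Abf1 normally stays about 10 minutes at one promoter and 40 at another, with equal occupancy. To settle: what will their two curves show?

Your signal starts as tagged Abf1 on DNA, so the first question is whether the tag changes its behaviour. Abf1 is essential, and cells relying on this copy double normally, which argues against a serious defect. A subtle change in affinity remains possible, but it would have to shift one promoter fourfold relative to the other to erase your difference. That is unlikely when the same protein binds both.

Once Abf1 dissociates, it can either rebind or be captured by the anchor and exported. Export takes time, so the nuclear pool left behind keeps refilling sites early on. This matters for the numbers, because depletion probably takes roughly as long as your shorter residence time. However, both promoters draw on the same shrinking pool and start equally occupied, so the faster-exchanging one follows it down sooner. Their curves would merge only if depletion were much slower than exchange at both sites, which is unlikely with a working anchor and this much rapamycin.

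Exported Abf1 keeps its V5 tag and reaches the lysate, but it brings little promoter DNA with it, and total epitope stays roughly constant. Crosslinking and immunoprecipitation recover only some of the bound protein, but a steady site-specific efficiency cancels against each site's starting signal. The spike-in preserves the global loss, leaving nonspecific DNA as a floor to fit.

Expect both curves to fall after a short lag, with the 10-minute promoter clearly falling first and DMSO staying flat. As a rough illustration, with a 10-minute depletion time constant and unsaturated sites, they would retain about 40% and 75% of specific signal at 20 minutes, and 10% and 50% at 40 minutes. By 90 minutes, the first would be at background and the second near 15%. Your ranking should hold, although the fitted times will be apparent residence times, probably less than fourfold apart.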